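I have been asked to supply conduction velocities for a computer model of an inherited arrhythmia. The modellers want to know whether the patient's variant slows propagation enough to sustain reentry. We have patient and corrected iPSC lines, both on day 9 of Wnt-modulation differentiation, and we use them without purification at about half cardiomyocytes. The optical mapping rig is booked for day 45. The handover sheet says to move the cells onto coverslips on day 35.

The model will treat any slowing as an effect of the variant, so I need sheets that have reconnected properly. That makes day 35 a problem. Unpurified cardiomyocytes dissociated after roughly day 20 tend to form poorly connected clusters, even with ten days of recovery. I could end up predicting reentry from a plating artefact.

I will replate both lines on day 15, provided they are beating in coordination. I will use about 5 minutes of TrypLE at 37°C and seed on Matrigel in RPMI/B27 with 10 µM Y-27632. They can then age for 30 days on the coverslips, which keeps our booking. Some wells of each line will stay undissociated.

Before exporting velocities, I will check for 1:1 capture and unbroken wavefronts at 60 and 100 bpm, and compare each line with its undissociated wells. Slowing found only after replating would make me suspect the preparation.

The age boundary rests on limited evidence, so I will also replate spare wells on days 14, 18 and 24 and map them all on day 45.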